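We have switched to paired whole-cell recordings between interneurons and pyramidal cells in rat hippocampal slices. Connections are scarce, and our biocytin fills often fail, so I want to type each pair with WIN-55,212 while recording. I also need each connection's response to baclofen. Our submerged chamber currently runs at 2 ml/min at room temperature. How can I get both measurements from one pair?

Raise the flow to 10-12 ml/min, warm the bath to 32 °C, and keep the cannabinoid exposure very short. The conventional soak to a plateau leaves WIN in the tissue, and chasing it with a blocker leaves CB1 receptors bound. Typing a connection only takes a recognizable decrease. Drug clearance depends on the slice and bath, regardless of how you fire the axon.

Using 300 µm slices, evoke a spike every 10 seconds for 5 minutes. Run in 1 µM WIN for 2 minutes, then return to normal ACSF. Expect a CB1-sensitive connection to shrink to very roughly 60%. Judge this from averages that include failures, against matching lengths of baseline. Give it around 5 minutes to recover, and introduce 10 µM baclofen only when it has settled within its original range. If it has not, keep washing or abandon the pair.

The evidence is sparse and comes from minimal stimulation, so verify washout on your rig before spending precious pairs. Should it fail, type connections by depolarization-induced suppression of inhibition. Do not report the dip as maximal CB1 inhibition, which it probably underestimates.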